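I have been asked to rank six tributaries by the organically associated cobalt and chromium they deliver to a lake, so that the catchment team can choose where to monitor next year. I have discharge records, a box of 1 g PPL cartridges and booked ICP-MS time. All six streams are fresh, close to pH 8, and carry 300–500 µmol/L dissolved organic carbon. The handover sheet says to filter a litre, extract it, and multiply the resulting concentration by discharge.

My ranking can only be as good as the extraction. If I follow the sheet, most ligands will be ionised and will slip through with their metals. Chromium could sit so near the blank that I would be multiplying noise by discharge.

I need to load at pH 2. My instinct objects that acid pulls complexes apart, but the change in metal yield is the change in carbon yield times the change in metal per carbon. Carbon should rise about fourfold. Cobalt per carbon stays nearly level, giving me about four times the cobalt, and chromium should rise by tens of times.

I will work in this order:

1. I will filter and set aside portions for carbon and total dissolved metals.
2. I will add trace-metal-grade HCl until the remainder measures pH 2.
3. I will condition with methanol, then 0.01 M HCl, and load slowly. My 0.3–0.5 mmol carbon is below the cartridge's limit of about 1 mmol.
4. I will rinse with two cartridge volumes of 0.01 M HCl and dry with nitrogen.
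5. I will elute with 6 mL methanol and find the eluate volume by weight.
6. I will dry an aliquot completely, add 1 M nitric acid with rhodium as internal standard, and sonicate for 10–15 minutes before measurement.

The expected gains have a narrow evidence base, so I will first extract one stream in replicate at both pH values and compare blank-corrected yields and metal/carbon ratios. Recovery is extracted metal over dissolved metal loaded. If our totals involve chelating resin, I must UV-digest first, or cobalt could read three to five times too low.

Only then will I multiply by discharge. Cobalt recovery may still be around a tenth, and acid may redistribute metals or reduce chromium(VI), which I will check with inorganic spikes. I will label the ranking as loads of metal extractable by PPL at pH 2.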